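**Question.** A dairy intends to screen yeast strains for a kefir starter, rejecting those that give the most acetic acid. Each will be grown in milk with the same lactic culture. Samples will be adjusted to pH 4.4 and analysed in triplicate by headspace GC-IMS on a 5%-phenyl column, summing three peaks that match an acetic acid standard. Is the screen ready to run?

**Model answer.** Unequal pH would alter how much acid enters the headspace, but the adjustment takes care of that.

The weaker point is that only one candidate has been considered for signals from a complex mixture. Several matching peaks feel like independent confirmation, yet different substances can each contribute part of the pattern, even when the target contributes nothing.

Here, ethyl acetate from the yeasts can match two peaks, and diacetyl from the culture can match the third. Acetic acid can meanwhile escape detection in fermented milk at 700 mg/L. The dairy could discard its best aroma producers as acid formers.

The screen should wait for a check, since this overlap affects some setups and spares others for reasons unknown. Run separate standards of acetic acid, ethyl acetate, diacetyl and ethanol. Then analyse a yeast-free ferment with equal or higher assayed acid, or spike acid into a sample at matched pH. If the peaks fail to appear or grow, rank the strains by a separate acid assay. If diacetyl overlaps the acid, try a polar column or a drift tube near 120 °C. Heat alone may not improve sensitivity, so repeat both the standards and the detection test before screening.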